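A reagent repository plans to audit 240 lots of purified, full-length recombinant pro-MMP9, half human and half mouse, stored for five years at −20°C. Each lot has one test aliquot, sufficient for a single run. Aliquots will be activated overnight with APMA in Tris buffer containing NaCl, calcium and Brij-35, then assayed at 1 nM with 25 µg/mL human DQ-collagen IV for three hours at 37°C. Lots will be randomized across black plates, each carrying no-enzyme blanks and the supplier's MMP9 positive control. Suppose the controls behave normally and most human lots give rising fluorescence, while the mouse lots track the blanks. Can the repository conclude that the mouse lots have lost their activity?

I need to know whether a healthy mouse lot would have given a signal under these conditions. Randomization disposes of plate position, and the blanks cover spontaneous dequenching. The active human lots show that the buffer, substrate and reader work, and that carried-over APMA and Brij-35 are not generally inhibitory. Five years at −20°C could certainly damage an enzyme, but failure that divides so neatly by species makes me suspect the assay too.

APMA does more than release the cysteine switch. Once activated, MMP9 can cleave itself, so an overnight incubation can take a preparation past peak activity and into degradation. As I recall, mouse pro-MMP9 is usually activated for a couple of hours and human for much longer. I am not sure of those timings, but I have no grounds to assume that one schedule suits both.

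The substrate is also a variable. This is human collagen IV, heavily labelled with fluorescein, and it is a much more demanding substrate for MMP9 than gelatin. Cleavage depends on how much is unfolded and on contacts outside the catalytic site, which need not be equivalent between orthologues. At 1 nM for three hours, an intact but slower mouse enzyme might stay near the blank. I don't know that it would, but the human results cannot exclude it.

Does the supplier's control settle either point? Its species is unstated. If it is human, or supplied already active, it says nothing about how mouse proenzyme fares through this whole procedure. And with one aliquot per lot, the repository could spend all 120 mouse samples on an uninterpretable result.

So no, flat traces would not establish lost activity, and the risk of condemning good lots is substantial. Before thawing any audit aliquots, I would run fresh, known-active mouse pro-MMP9 through an APMA time course, reading it on both DQ-collagen IV and DQ-gelatin. I would then audit under conditions where it responds clearly, with that mouse reference on every plate.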